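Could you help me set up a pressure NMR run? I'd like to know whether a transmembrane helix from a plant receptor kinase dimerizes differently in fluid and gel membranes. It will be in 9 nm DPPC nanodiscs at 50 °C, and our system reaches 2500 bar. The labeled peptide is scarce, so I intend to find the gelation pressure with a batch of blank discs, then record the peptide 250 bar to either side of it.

Calibrating on blank discs is the usual shortcut, but it assumes that adding the helix leaves the transition where it was. An embedded protein can postpone gelation in DMPC discs by more than your 250 bar margin. Whether your helix does so in DPPC is an open question, and you can settle it with the peptide sample you already plan to make.

Start the blank and peptide-containing discs in the fluid state at 50 °C. Step each upward by 100 bar, allow 15 minutes, and acquire a one-dimensional proton spectrum at every stop. Graph the acyl-chain intensity and look for a sigmoidal fall, since a gentle slope alone does not identify gelation. Its inflection is the midpoint. If none appears, cool a sample whose signals remain strong, or warm one whose signals start weak, and rerun both at the new temperature.

If the midpoints agree, keep the blank value for that temperature. If they disagree, place your two dimerization measurements on either side of the drop in the peptide-containing discs.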